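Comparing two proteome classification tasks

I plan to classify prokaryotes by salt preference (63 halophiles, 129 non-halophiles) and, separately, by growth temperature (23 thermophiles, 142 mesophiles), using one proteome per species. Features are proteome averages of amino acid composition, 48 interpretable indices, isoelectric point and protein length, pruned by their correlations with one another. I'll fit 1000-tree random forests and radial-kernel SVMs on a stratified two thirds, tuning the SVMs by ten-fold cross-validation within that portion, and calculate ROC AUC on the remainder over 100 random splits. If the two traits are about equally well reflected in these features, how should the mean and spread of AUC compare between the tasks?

If this comparison misled me despite clean tuning, where would I look? My first suspect would be ancestry. One proteome per species still lets close relatives straddle a split, so a model can score by recognising lineages. To upset the comparison, that would have to help one task substantially more. It may flatter both, but acidic proteomes in many halophiles and charged and hydrophobic residue enrichment in thermophiles recur across lineages, so I doubt it dominates. Holding out families would matter for claims about new clades.

Next I would suspect imbalance. However, AUC measures how often a positive outranks a negative, so prevalence alone doesn't shift it. The counts do matter: I train on about 15 thermophiles against 42 halophiles, and test on about 8 against 21. One badly ranked thermophile can cost roughly 0.13 of AUC, compared with 0.05 for a halophile.

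I therefore expect similar mean AUCs with either algorithm, perhaps slightly lower for temperature because of its fewer training examples. Its spread should be clearly wider, roughly 1.5 to 1.7 times the standard deviation, with a longer low tail if scores approach one. The 100 splits reuse the same species, so they steady the mean without supplying 100 independent tests.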